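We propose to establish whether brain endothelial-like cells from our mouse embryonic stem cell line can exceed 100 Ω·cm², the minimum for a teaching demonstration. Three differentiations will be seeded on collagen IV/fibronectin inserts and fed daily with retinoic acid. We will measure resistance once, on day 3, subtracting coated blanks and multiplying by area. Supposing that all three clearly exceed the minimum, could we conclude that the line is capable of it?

The obvious objection is that the membrane adds resistance of its own, but the blank subtraction removes it.

I also paused over the single early measurement. Scoring something that is still developing understates what it can eventually do, and that probably applies here. Such mouse cells give around 140 Ω·cm² on day 3 and reach 350–400 only after about a week. A permeability ranking would therefore have to wait for the plateau, around days 5–10.

However, an underestimate can only mislead a test of minimum capacity by producing a false failure, and you are asking about a pass. Cells that have crossed the threshold have shown that they can, however much tighter they later become. The conclusion would stand. Keep the coating, daily feeding and day 3 measurement as proposed, and report that the line exceeds 100 Ω·cm² by that day.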